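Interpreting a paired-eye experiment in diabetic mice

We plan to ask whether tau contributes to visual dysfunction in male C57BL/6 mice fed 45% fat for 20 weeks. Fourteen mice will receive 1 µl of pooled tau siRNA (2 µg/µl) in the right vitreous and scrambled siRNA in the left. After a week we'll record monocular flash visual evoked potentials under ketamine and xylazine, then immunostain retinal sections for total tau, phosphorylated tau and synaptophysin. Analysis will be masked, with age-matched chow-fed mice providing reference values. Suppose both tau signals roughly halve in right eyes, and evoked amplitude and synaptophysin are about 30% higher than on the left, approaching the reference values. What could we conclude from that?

A paired-eye design relies on the treatment staying mainly in one eye and on each eye's response being separately measurable. Intravitreal injection is easiest in large eyes, and the mouse vitreous holds only roughly 5 µl, so 1 µl can briefly raise pressure or reflux. Both eyes receive the same volume and RNA load, however, and the halved tau signal shows that delivery was effective and substantially one-sided. Any spread to the left eye would shrink the difference. The mouse's largely crossed visual pathway also suits monocular recording, given occlusion of the other eye and equivalent electrode placement.

Flash evoked potentials further rely on comparable optics and physiological state. Diabetic, obese mice may differ from lean ones in anaesthetic response and lens clarity, and ketamine with xylazine can itself raise glucose. These effects make the chow reference approximate, but both eyes share the animal's circulation and anaesthetic. A consistent 30% artefact would require a sizeable side bias and would not explain the accompanying rise in synaptophysin.

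Knockdown also assumes that neurons can spare some normal tau. If losing it destabilised microtubules and injured the retina, the expected result would be smaller responses and less synaptophysin, the opposite of that supposed. A halving for one week is also mild, given that other microtubule-associated proteins overlap in function and mice lacking tau are viable. Altered excitability alone is a poor explanation for structural and functional measures both moving towards normal.

The result would support the conclusion that retinal tau contributes to the reduced visual responses and synaptophysin in these high-fat-fed mice, and that the deficits are at least partly reversible within a week of lowering it. It would not single out phosphorylated tau, since total tau fell too, and showing that the benefit is unique to diabetes would require the same injections in chow-fed mice.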